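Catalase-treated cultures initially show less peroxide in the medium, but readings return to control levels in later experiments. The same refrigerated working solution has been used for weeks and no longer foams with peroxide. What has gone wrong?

The catalase in your working solution has almost certainly lost its activity. Active catalase produces visible oxygen bubbles within seconds, and dilute solutions deteriorate over weeks in the fridge through subunit dissociation, adsorption to the tube and sometimes microbial growth. That explains both the missing foam and the return to control readings.

The one alternative worth excluding is that the peroxide used for the foam test has decomposed. Put a drop each of old and freshly prepared catalase, at the same concentration, into newly opened 3% hydrogen peroxide. A little detergent makes the foam easier to compare. If only the fresh enzyme foams, discard the old solution. If neither does, replace the parent stock too. If both do, replace your peroxide, remake any standards prepared from it, and measure the enzyme's activity, since a partial loss can still give bubbles.

To measure activity, follow the fall in absorbance at 240 nm of about 10 mM peroxide in 50 mM phosphate buffer, pH 7.0, at 25°C, using a quartz cuvette. The starting absorbance should be about 0.44, and one unit consumes one micromole per minute.

From now on, make the working solution on the day of use and dose by units. Store powder as the supplier directs, usually dry at minus 20°C, and keep crystalline suspensions refrigerated, mixing well before sampling. Freezing can damage catalase solutions, so test a thawed aliquot before relying on frozen stocks. Activity also declines at 37°C, so add fresh enzyme at each medium change and check some spent medium to see whether it lasts. If it doesn't, dose daily.

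Treat the later experiments as having received an unknown dose, because they cannot show that removing peroxide has no effect. Plotting your peroxide readings against the age of the solution should reveal which runs need repeating. Before restarting, confirm in a few wells that fresh enzyme restores the original drop.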